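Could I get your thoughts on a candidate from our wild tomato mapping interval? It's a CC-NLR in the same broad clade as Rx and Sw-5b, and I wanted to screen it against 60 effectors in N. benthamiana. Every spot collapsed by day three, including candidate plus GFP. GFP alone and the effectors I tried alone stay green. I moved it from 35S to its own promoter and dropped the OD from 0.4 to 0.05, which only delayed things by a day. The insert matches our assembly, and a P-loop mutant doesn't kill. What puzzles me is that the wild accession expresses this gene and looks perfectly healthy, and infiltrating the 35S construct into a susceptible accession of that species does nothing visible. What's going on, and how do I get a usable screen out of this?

My best bet is a mismatch with benthamiana's NRC helpers. Rx and Sw-5b signal through NRCs, and your sensor may trigger a foreign helper while staying quiet with its own. It could instead be recognising a benthamiana protein, or missing a tomato partner that restrains it. The P-loop result fits all three, and further dilution is unlikely to help.

Request nrc2/3/4 knockout benthamiana, or silence those helpers by VIGS, and infiltrate the candidate alongside wild-type plants. Include Rx plus PVX coat protein, which should kill only the wild type. If your death disappears, add back benthamiana and tomato NRCs singly at OD 0.1 to 0.2, with and without the candidate. You want a helper that stays quiet with the candidate but kills with an autoactive MHD mutant of it. Screen your effectors in the knockout with that helper.

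If every working helper restores death, or the knockout still collapses, suspect the other two causes. Try co-expressing any neighbouring NLR from the interval, or test tobacco as the host.

The fallback, worth piloting now, is screening directly in your susceptible accession. First confirm protein accumulation and a positive HR control there, because the lack of symptoms could just be poor transformation. You can also put effectors alone into both accessions and pursue those that kill only the resistant one.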